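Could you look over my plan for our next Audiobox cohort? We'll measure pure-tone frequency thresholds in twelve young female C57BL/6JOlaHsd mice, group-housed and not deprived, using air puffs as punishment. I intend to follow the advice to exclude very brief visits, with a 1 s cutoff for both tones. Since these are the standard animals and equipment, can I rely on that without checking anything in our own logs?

The usual scoring keeps every visit, so fleeting pokeless safe visits become false alarms and thresholds come out higher than with exclusion. You can expect that in your mice. You still need your own checks, because the right cutoff can vary between cohorts, and some fast departures are probably real avoidance, so exclusion does not guarantee a better estimate.

First, graph how long visits last before puffs are introduced. Use 1 s if the brief pokeless peak sits at 1 s, but begin with 3 s if it sits at 3 s. Settle this before seeing any d′ values.

Second, remove everything at or under that limit, including visits with pokes, and rerun with limits on either side.

Third, tabulate each mouse's fraction of brief pokeless visits before conditioning and for each tone at each separation. Stable fractions support your filter. A higher punished-tone fraction suggests it removes real hits. A climbing safe-tone fraction suggests it conceals spreading avoidance, which can inflate d′.

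Finally, publish filtered and unfiltered d′ and thresholds together, stating how much each tone lost.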